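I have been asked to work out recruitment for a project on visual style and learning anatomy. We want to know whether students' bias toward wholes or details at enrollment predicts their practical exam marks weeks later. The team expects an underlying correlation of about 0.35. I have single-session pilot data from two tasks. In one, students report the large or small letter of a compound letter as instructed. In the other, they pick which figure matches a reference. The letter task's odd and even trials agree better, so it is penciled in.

Ordinarily I would take the more internally consistent score, knock a little off for the passage of time, and calculate power. But that assumes both biases last equally well, and they do not. Instructed letter bias tends to retest at only 0.3-0.4, probably because a passing state colors both halves of a session. More trials will not cure that. Undirected matching can retest near 0.7, even when scored by reaction time.

This decides my budget. Treating exam marks as error-free and only lasting bias as predictive, the observable correlation is about 0.35 × √(retest r). Retest of 0.35 gives 0.21, while 0.65 gives 0.28. For 80% power at two-sided 0.05, N ≈ (2.8/atanh(r))² + 3, so I need roughly 180 students with letters or 100 with matching.

I will provisionally choose matching. The evidence for its reaction-time score is thin, so I need these checks before fixing N.

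1. I will interleave 32 free-choice trials with 32 having one correct match. Preference is the mean of global (+1) and local (−1) choices. Single-match bias is median correct local minus median correct global reaction time.
2. I will inspect letter accuracy in each level-by-congruence cell, since values under 0.6 may mean someone answered the wrong level.
3. I will run both tasks twice, a week apart, and correct each session's split-half h to R = 2h/(1+h).
4. I will calculate stability = retest r/√(R₁ × R₂), bootstrapping participants for all intervals. Matching halves contain at most eight trials per median, so even corrected values are too uncertain to be ceilings. If retest equals or beats a low split-half, I will add trials before dropping the score.
5. I will correlate the scores, expecting the matching measures to agree with each other but hardly with letters.

Then I will recalculate recruitment from our own retest interval.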